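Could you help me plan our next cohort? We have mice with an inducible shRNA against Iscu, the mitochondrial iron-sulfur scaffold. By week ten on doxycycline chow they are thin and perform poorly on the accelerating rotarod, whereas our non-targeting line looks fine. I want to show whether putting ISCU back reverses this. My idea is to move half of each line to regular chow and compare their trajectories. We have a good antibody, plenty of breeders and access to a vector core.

Doxycycline inhibits translation in mitochondria, so mice short of ISCU may be harmed by chow that your non-targeting line handles easily. Your diet switch would lift that stress and release the knockdown together. Either could make the knockdown line alone improve. I would supply ISCU while leaving the chow as it is.

First, ask the core for an Iscu cDNA with silent changes that let it escape your shRNA, in an AAV that reaches the affected cells. Order matching empty vector too.

Next, try several doses and choose one that brings target tissues close to normal while sparing the heart. Take care here: an intravenous dose that normalizes brain can drive the heart to tens of times normal and prove fatal, while a lower one may achieve little.

When deficits are established, randomize the knockdowns to ISCU or empty vector, balancing on rotarod scores. Both arms stay on exactly the same doxycycline. Your conclusion will rest on this pair, so give it priority when allocating animals.

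Keep your regular-chow group as a comparison. It does tell you whether the induced syndrome is reversible. Also run medicated non-targeting mice, transgenics that were never induced, and some healthy mice given vector to catch toxicity.

Weigh and test everyone for roughly twelve weeks. Reserve animals for ISCU blots of nervous tissue, heart and muscle at the start, during early recovery and at the finish. Count neurons and include a downstream marker such as aconitase activity.

If the ISCU arm outperforms empty vector, that supports rescue. If only withdrawn mice improve, particularly ahead of their protein, suspect a contribution from doxycycline. Before believing a negative vector result, look for missed cells, excess expression and neurons already lost.

The evidence for this interaction is limited, and labs report different things. You can check directly by feeding your chow to mice with an independently produced ISCU deficiency.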